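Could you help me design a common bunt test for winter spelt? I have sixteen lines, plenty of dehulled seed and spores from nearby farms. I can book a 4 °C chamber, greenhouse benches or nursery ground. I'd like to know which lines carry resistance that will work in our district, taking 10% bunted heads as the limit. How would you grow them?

Think hardest about whether the plants will experience the conditions you want to predict. A challenge often does more in a simplified environment than in the real one, even when nobody can identify what protection is missing. The antibacterial targocil, for instance, stops Staphylococcus aureus growing in broth, yet far higher doses can fail to halt build-up of the wall polymer it targets in serum. The reason is unknown.

Your chamber and benches would be the broth. In bread wheat, long constant vernalization followed by indoor growth pushes some field-resistant lines over 10%, probably through the early cold. For spelt that is only a suspicion, but it could cost you useful lines.

So book the nursery, and don't assume that the limit means the same indoors. Borrowing the wheat method, dust 100 g of seed with about 0.75 g of spores and sow in autumn, at soil temperatures of 5–10 °C. Include resistant and susceptible checks, use two or more randomized blocks, and run two seasons. If you'd like to use the greenhouse in future, grow all sixteen there too with the same spore batch, and compare verdicts line by line. That should show whether spelt shifts. Meanwhile, reject only on repeated field failure, and record indoor failures as unconfirmed.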